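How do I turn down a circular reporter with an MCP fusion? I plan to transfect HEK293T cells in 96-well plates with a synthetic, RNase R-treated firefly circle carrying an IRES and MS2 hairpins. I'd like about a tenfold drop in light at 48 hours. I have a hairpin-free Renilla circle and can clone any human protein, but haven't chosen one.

Best answer: You are about to choose a protein to hold against a target, and the obvious shortcut is to ask whether the target contains that protein's natural substrate. But a tethered protein can do more than its own chemistry, probably by attracting other machinery, so that shortcut can eliminate the best candidates.

Your circle has no cap or tail. You would therefore cross off the deadenylation and decapping factors, settle on a recognised circle-decay protein such as YTHDF2, and quite possibly decide that tenfold is out of reach.

Go by measured repression instead. Tethered CNOT7 and DCP1A can each remove over 90% of a synthetic circle's output. YTHDF2 removes about 40% from circles backspliced in cells, although the different formats make that gap approximate. Catalysis is a poor predictor: inactive CNOT7 still represses, while DCP2, the real decapping enzyme, fails to in plasmid assays.

Make MCP-CNOT7 and MCP-DCP1A as capped, tailed mRNAs. Seed 20,000 cells per well, and next day give 75 ng of effector with 12.5 ng of each circle. At 48 hours, divide firefly/Renilla by the same ratio with Flag-MCP. Expect around 0.1 or less, and confirm it with your own circle, since the evidence comes from one luciferase system.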